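Can a product pass inspection and still be the wrong molecule? Deprotecting an electron-rich brominated ring with hydrochloric acid can exchange some bromine for chlorine. Proton NMR may miss the impurity, because both compounds give the same splitting pattern, so the batch looks sound.

Reloading the enzyme SOD1 with copper and zinc can also oxidize its cysteines. Tests of metal content and activity detect nothing amiss, although the protein has changed. Both treatments do more than was asked of them.

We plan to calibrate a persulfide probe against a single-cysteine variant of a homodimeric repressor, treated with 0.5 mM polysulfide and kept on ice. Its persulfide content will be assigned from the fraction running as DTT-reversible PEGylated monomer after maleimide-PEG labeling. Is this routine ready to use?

The standard is certified through a reaction, which could itself supply the expected form.

- **The reactive step** is labeling, corresponding to deprotection or metal loading.
- **The susceptible group** is a probable sulfur bridge between subunits, corresponding to bromine or cysteine.
- **The reassuring test** is DTT reversal, corresponding to NMR or activity.

A stock that is all covalent dimer can thus score as all persulfide, spoiling the calibration.

Reversible PEGylation supports incorporated sulfur without identifying its original arrangement. Add an unlabeled aliquot of the treated stock to the non-reducing gel, unboiled, and measure dimer as a share of dimer plus monomer. Use the stock only if that lane is essentially monomeric, and check by intact mass for the 89 Da gain of an iodoacetamide-trapped persulfide.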